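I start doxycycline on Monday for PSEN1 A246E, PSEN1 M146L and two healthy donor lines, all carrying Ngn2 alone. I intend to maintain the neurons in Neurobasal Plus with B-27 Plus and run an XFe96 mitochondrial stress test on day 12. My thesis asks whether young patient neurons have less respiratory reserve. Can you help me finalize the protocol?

Make B-27 minus antioxidants your primary condition and extend the experiment to day 20. Your planned supplement could give a false negative by shielding the mutants from stress. Even without it, Ngn2 alone may need twenty days to reveal a deficit, compared with twelve when miR-9/9* and miR-124 are added.

1. Stop doxycycline on day 5. Give all lines Neurobasal Plus containing 2% B-27 minus antioxidants, 1% CultureOne, 1% GlutaMAX, 20 ng/mL each of BDNF and GDNF, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Refresh it every three days.
2. Assay on days 12 and 20 in 10 mM glucose, 1 mM pyruvate and 2 mM glutamine.
3. Deliver 1 µM oligomycin, then FCCP optimized near 0.5 µM, then 0.5 µM rotenone and antimycin A. Deduct the final reading from the FCCP and last baseline readings, and report maximal divided by basal respiration.
4. Check nuclei and maturation markers, and corroborate with the fraction of CellROX-positive neurons.

Support for this approach is limited and laboratories get differing results, so test it against wells given complete B-27.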